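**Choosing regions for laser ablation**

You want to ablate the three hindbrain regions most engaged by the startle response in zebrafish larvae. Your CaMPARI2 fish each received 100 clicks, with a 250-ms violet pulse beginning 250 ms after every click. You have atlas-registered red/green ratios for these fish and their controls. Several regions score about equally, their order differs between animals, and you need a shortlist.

The 250-ms onset stands out. Although the startle is already over, CaMPARI2 converts best later, so light this early gives faint, variable labeling and unreliable targets. Remap before ablating, starting each pulse 750 ms after the click at the same dose. In controls, end the pulse at click onset. Rank regions by log2(red/green ratio ÷ median control ratio), and shortlist those that stay high across fish. Experience with this timing differs between labs, so first compare 250, 500, 750 and 1,000 ms in known auditory regions.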